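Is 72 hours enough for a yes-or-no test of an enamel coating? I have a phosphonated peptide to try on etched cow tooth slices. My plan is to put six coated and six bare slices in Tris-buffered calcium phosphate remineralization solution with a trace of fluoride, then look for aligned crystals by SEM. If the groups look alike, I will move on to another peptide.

Don't drop it on that test. Two related peptides give disordered mineral on etched bovine enamel after three days in such a buffer, looking like bare controls, yet guide ordered repair in artificial saliva. Yours could do likewise, and the cause is unsettled.

Put coated and control slices in commercial artificial saliva at 37 °C for six days, changing it daily. Compare SEM cross-sections and nanoindentation hardness, looking for a compact, aligned layer and recovery of most lost hardness. Move on if yours fails there while another coating succeeds beside it.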